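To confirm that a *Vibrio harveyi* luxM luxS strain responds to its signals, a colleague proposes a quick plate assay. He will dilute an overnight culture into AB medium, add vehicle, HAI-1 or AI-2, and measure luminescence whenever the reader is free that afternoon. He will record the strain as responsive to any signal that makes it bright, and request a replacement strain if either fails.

This plan could reject a perfectly good strain. At least one luxM luxS strain, freshly diluted in AB and measured in mid-exponential phase, is about a thousand times dimmer with HAI-1 than with the same concentration of AI-2. Those cells still sense HAI-1, because it roughly doubles their output when AI-2 is low. His layout has no well that would reveal this.

The main repair is to add that well. He should dilute three separate overnight cultures 1:100 and divide each among vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and the two combined. He should also book the reader for a set mid-exponential time and divide light by OD600. Other strains reportedly light up with HAI-1 alone after 14–16 hours, and outcomes are not uniform across labs, so he needs his own ratio at his own hour.

Should HAI-1 neither induce nor enhance light, he must verify the stock with an HAI-1 reporter before blaming the cells. If the combination consistently outshines AI-2, he should keep the strain.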